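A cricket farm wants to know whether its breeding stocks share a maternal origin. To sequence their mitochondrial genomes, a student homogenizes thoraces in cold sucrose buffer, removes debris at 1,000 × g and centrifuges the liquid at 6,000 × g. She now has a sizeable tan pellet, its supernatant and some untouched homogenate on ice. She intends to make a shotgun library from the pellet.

**1. Why might her library disappoint?**

She is assuming that the slow spin removed the nuclear DNA. In moth thorax, much of it comes down only in the following spin, so that pellet offers no enrichment. Crickets may behave similarly, although this needs checking.

**2. What should she do with the tubes she has?**

She should centrifuge the supernatant at 13,000 × g for 10 minutes at 4 °C, because the new pellet is the likelier source of enriched DNA. She should then run mitochondrial and single-copy nuclear qPCR on both pellets and the homogenate. Subtracting mitochondrial Ct from nuclear Ct gives ΔCt, and each pellet's enrichment is 2^(pellet ΔCt − homogenate ΔCt). A value of one or less means she gained nothing.

**3. How should she prepare later batches?**

She should first compare second spins of 2,000, 4,000, 6,000 and 8,000 × g, finishing each supernatant at 13,000 × g. Too little force leaves nuclear material suspended, while too much removes mitochondria too. The right setting maximizes final enrichment while yielding enough DNA to sequence.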